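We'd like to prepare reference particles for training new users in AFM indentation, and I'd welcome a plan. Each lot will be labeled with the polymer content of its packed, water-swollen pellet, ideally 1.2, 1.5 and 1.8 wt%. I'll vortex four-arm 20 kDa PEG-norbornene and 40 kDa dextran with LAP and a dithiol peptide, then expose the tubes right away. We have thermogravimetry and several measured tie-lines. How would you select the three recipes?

Select them by overall PEG concentration, with which pellet content rises linearly. Assigning one tie-line to each lot can produce near duplicates, since content does not track the PEG-rich endpoint.

Begin with PEG/dextran percentages of 2.2/32.48, 3.5/30.97 and 5.3/28.88, holding the chemistry constant. Vortex each at full speed for 1–2 minutes and give it 180 seconds at 365 nm and 50 mW/cm². Finish one tube before mixing the next, so that all have an equally short wait. Prolonged standing can push content up.

Wash, swell overnight in deionized water, pack at 20,000 rcf for an hour, and decant after a night's recovery. Divide the mass lost at about 350–425 °C by wet mass, plot that against overall PEG, and interpolate to your targets.

For the indentation exercise, note that at equal overall PEG, a larger dextran-rich to PEG-rich volume ratio tends to accompany softer particles. Predictions for individual particles are rough, so have an experienced operator measure each lot and add that modulus to its label.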